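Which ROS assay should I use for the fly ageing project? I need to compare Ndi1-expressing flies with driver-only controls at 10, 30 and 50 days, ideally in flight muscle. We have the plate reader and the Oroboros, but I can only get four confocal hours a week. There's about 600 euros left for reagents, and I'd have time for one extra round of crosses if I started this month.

I'd use Amplex UltraRed on isolated thorax mitochondria, which come mostly from flight muscle. It should fit your budget and needs no confocal time or new genotypes.

1. Use your extra crosses for background-matched cohorts, ideally adding UAS-only controls. Aim for five independent preparations per genotype and age, using one sex.
2. Gently crush 30 to 50 thoraces per preparation in cold isolation buffer, filter, pellet and assay within two hours.
3. Use 10 µM dye, 1 U/ml horseradish peroxidase and 5 U/ml superoxide dismutase at 25°C. Run it in the Oroboros if you have the fluorescence module, or use the plate reader with parallel respirometry.
4. Measure with 5 mM each of pyruvate and proline, then add 1 to 2 mM ADP. Separately, test 10 to 20 mM glycerol 3-phosphate with and without 1 µM rotenone, since Ndi1 can promote reverse electron transport.
5. Calibrate with fresh peroxide and normalize to citrate synthase or protein, always running the genotypes together.

Practise on spare flies, and set up twice the number you need for day 50.

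This measures peroxide release under imposed conditions. If your claim concerns redox state in the living fly, spend the crosses on mito-roGFP2-Orp1 and dissect in N-ethylmaleimide before fixing, so you can batch the imaging. If flies are scarce, permeabilized thoraces need only about three per chamber.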